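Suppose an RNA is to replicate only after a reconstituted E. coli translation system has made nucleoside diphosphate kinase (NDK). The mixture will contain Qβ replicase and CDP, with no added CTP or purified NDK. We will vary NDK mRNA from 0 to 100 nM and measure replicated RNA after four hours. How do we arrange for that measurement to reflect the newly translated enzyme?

Replication consumes CTP, whose supply has three terms:

CTP formation = new NDK contribution + protein-stock background + ribosome background.

Only the first follows mRNA dose, so the others must be small. Withholding purified NDK does not ensure this.

Repurification shrinks the second term, but trigger factor preparations can retain high NDK-like activity despite it. That is known for one laboratory's material, so regard yours as a possible carrier. Peptide synthesis does not need this chaperone, and therefore we omit it. If its contaminant is adenylate kinase, omission might not lower CTP formation. The other proteins go through two successive affinity columns in stringent buffer.

To shrink the third term, dilute ribosomes 20-fold in base (20 mM HEPES-KOH pH 7.6, 6 mM magnesium acetate, 7 mM 2-mercaptoethanol) plus 0.33 M KCl, 1% Triton X-100 and 1 mM DTT. Pellet at 150,000 g for 2 h at 4°C, rinse, dissolve in base plus 30 mM KCl, and repeat. Dilute tenfold in low-salt buffer and concentrate on a 30 kDa filter, three times.

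Run the titration in this mix without trigger factor, taking the zero-mRNA point as the residual background.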